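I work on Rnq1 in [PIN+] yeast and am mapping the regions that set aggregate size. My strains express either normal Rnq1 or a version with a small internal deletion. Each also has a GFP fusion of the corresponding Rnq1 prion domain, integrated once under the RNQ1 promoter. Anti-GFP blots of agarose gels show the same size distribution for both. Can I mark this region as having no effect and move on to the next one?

Marking it "no effect" would credit the deletion with a result that belongs to the deletion and the GFP fusion together. With Sup35, a co-expressed prion-domain fragment can hide a real change in aggregate size, even when it carries the same mutation and is expressed from one copy under the native promoter. The evidence is narrow and does not establish that Rnq1 behaves this way, but you can check directly.

Obtain both strains without the fusion, keeping the same [PIN+] variant. Verify that they contain similar amounts of Rnq1, then repeat the semi-denaturing gel with an antibody against Rnq1. Enter that result on your map. If a shift appears, the fusion strains were concealing it. If the profiles still coincide, you can report no detectable size effect.

Where later work requires a label, try a small epitope on full-length Rnq1 of each allele. Put the labeled and unlabeled pairs on one gel, and adopt the construct only if they agree in the direction and rough extent of any shift. Until then, list the region as unresolved.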